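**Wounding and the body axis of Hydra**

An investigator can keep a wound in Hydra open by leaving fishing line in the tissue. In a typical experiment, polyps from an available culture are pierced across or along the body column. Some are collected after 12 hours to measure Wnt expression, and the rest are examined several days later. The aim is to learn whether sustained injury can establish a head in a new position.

Early Wnt expression rises whether or not an ectopic head will follow. Basel, 105 and AEP all show the increase, but after transverse impalement only Basel and 105 develop ectopic oral structures. Choosing a convenient culture and validating it by qPCR can therefore produce an assay that never yields heads.

Begin with Basel or 105, and amputate the head and foot just before inserting the line. For lateral heads, leave it across the middle of the column for 12 hours. For aboral heads, thread it lengthwise for 12 hours and then remove the oral half. This further cut is needed because a regenerating oral end suppresses head formation at the opposite wound.

Judge the outcome by ectopic tentacles per animal four days after injury. Transversely impaled Basel without head or foot provides the positive control, and impaled intact polyps provide the negative control.

Evidence on strain differences is sparse, and their cause is unsettled. Any untested stock, particularly an AEP derivative, should first be run beside Basel using the intended wound orientation.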